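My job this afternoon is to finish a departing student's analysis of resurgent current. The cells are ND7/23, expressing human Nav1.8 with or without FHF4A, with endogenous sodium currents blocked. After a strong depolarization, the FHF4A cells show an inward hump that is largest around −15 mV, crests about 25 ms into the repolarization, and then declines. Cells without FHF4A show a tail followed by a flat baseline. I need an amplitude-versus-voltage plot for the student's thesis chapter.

The channel here is Nav1.8, and that decides how I read a crest at 25 ms. Its resurgent current normally takes roughly 10–45 ms to peak and is biggest near −15 mV, just as in these files.

I would distrust such a late maximum in Nav1.9. There, FHF-driven resurgence peaks within a few milliseconds, and a separate current, probably window current, creeps up and persists whether or not FHF is present. A broad search can then pick up the wrong component. But this hump declines, and the cells without FHF4A are flat after the tail. There is no such background to separate out, and confining my search to the first few milliseconds would miss the real peak.

I'll treat the hump as resurgent and analyze it normally. For each leak-subtracted sweep, I'll skip the tail and find the greatest inward current in the remainder of the step. I'll express that as a percentage of the same cell's peak transient current, then plot the group means against repolarization voltage.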